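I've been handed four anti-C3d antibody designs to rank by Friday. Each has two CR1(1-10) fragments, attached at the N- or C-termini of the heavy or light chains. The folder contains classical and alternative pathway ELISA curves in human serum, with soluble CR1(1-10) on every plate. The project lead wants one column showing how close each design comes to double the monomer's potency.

I need two columns, because double is only a sensible benchmark for the classical pathway. In the alternative pathway, a good bivalent design can reach about 6 to 12 times the monomer's potency, probably because its second CR1 unit catches a neighboring C3b. Scoring closeness to two would reward a design that had lost that advantage.

For each pathway I'll calculate R = IC50(monomer) / IC50(fusion), using moles of intact protein, same-plate curves with both plateaus, and matching serum-dilution treatment. Then I'll rank within each pathway.

I expect the heavy-chain C-terminal design to lead, with an alternative R around 6-12 and a classical R near two. N-terminal designs may lag, especially in the classical assay. If any alternative R is only 1-3, I'll ask for a clipping check before blaming geometry. If both ratios are low, I'll check concentration and general activity first.

These benchmarks come from one protein family, so I'll confirm the order by hemolysis. I also won't credit a high ratio to C3d targeting without separate evidence.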